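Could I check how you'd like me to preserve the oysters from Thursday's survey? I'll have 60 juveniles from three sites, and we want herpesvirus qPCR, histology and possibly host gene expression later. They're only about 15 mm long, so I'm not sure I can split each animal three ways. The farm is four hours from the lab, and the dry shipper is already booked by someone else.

Please don't split them three ways. Assuming 20 per site, I'd fix 8 for histology and put 12 in RNAlater, which covers both qPCR and expression without the dry shipper.

1. Process them at the farm, since four hours in transit will alter expression. Allocate animals randomly within each site, recording length and any gaping.
2. For molecular work, remove the soft tissue, blot it, and cut it to under 5 mm thick. Give each animal its own tube with at least five to ten volumes of RNAlater.
3. Bring those back on ice, hold them overnight at 4 °C, then freeze at minus 20 or minus 80 °C. We can extract DNA and RNA from one homogenate.
4. For histology, remove one valve and immerse in ten volumes of Davidson's at ambient temperature. Transfer to 70% ethanol after 24 to 48 hours. If Davidson's isn't available, use 10% formalin in seawater.
5. Before fixing, snip a little mantle into 95% ethanol if you can. That gives us qPCR on all 60 and links lesions to viral load.

Clean tools with bleach and rinse well between animals, as infected spat can carry enormous viral loads, and keep the fixative away from the molecular kit. Use any dead animals for qPCR only. Fill the tubes on Wednesday, and label the histology cassettes in pencil.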